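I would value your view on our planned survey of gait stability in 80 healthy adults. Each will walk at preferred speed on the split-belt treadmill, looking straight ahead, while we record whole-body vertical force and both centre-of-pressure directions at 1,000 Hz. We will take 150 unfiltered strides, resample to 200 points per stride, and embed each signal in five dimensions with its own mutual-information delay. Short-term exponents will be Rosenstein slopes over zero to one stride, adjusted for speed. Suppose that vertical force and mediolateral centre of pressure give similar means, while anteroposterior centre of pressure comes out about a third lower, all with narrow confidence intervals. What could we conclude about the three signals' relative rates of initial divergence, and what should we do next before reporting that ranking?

My first thought is that anteroposterior centre of pressure diverges more slowly. The same people and strides supply all three signals, so speed and between-person differences are poor explanations, and narrow intervals make chance unlikely. But precision cannot tell me whether the slope measures the same thing in each signal.

A Rosenstein curve typically rises steeply and then bends towards a ceiling. If that bend comes well before one stride, the fitted slope largely reflects the distance from the starting level to the ceiling. A signal could diverge fastest, flatten earliest and receive the lowest exponent.

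Would the signals differ in that respect? Units cannot matter, since rescaling only shifts a log curve vertically. Noise can, because it raises the initial neighbour distance, and these unfiltered signals need not have equal relative noise. Anteroposterior pressure also carries slow drift along the belt and a sharp reset at each step, whereas mediolateral pressure cycles once per stride. Separate delays add another difference, since five dimensions span four delays, giving each signal its own embedding window.

I might be reassured that vertical force and mediolateral pressure agree, but two differently shaped curves can yield the same fitted slope. Their agreement validates neither them nor the third signal.

I would therefore conclude only that anteroposterior pressure has a lower fitted slope over one stride with this processing. Before reporting a ranking, I would plot each participant's three divergence curves, with their local slopes, and look for an early linear region beyond the initial noise jump. I would refit there, and check that the order survives a common delay and modest, matched filtering. If there is no such region, I would report the slopes without ranking initial divergence.

I expect appreciable bending within the stride and am fairly confident of that, but I cannot predict whether the order will survive.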